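Can a label spoil the molecule it is meant to reveal? In polarization assays, binding is followed using a fluorescent peptide. Some peptides turn insoluble when labelled, for reasons unknown, although the dye avoids the residues that bind. The general point is that a derivative's failings may say little about the original.

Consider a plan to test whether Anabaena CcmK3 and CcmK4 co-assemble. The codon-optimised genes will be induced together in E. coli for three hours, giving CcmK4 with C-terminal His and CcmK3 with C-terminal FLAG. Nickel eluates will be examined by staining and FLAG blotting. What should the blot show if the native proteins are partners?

Again, a single derivative must speak for each molecule, so losses caused by labelling are indistinguishable from poor binding. The tags correspond to the dye, and lost co-purification to lost solubility, without implying a shared mechanism. The band may therefore be misleadingly faint.

For Anabaena this is only a suspicion, drawn from Synechocystis. There, C-terminally tagged CcmK4 seems to be proteolysed and same-end tags weaken the signal, whereas N-terminal His on CcmK4 with C-terminal FLAG on CcmK3 shows association clearly.

To settle it, co-express all four pairings of tag positions beside a control combining His- and FLAG-tagged CcmK4. Disregard blank lanes whose eluates lack bait, and adopt the pairing with abundant, intact bait and the strongest FLAG band.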